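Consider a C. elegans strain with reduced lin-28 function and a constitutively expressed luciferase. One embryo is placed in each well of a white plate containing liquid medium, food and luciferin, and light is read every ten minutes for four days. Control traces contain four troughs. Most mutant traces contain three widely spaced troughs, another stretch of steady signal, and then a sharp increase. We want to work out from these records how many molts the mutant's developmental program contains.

The usual approach counts troughs and attributes a final surge to vulval bursting. Its flaw is the assumption that every molt makes a trough.

Start with the signal. Light requires ingested luciferin, and feeding stops during a molt, so a normal molt appears as a fall and recovery. However, a molt in which the pharyngeal cuticle fails to detach can appear as a surge instead. Therefore:

Attempted molts = completed molts + confirmed failed molts.

Counting troughs supplies only the first term. Brightness cannot supply the second, because bursting increases light too. Nor can we deduce it from mechanism: the extra light is unexplained, and the association comes from endpoint microscopy of lin-28; lin-46 animals. This strain needs its own anatomical check, which leads to these steps.

1. Position suggests cause, so separate normal troughs, clean cessation, surges replacing a trough, surges following a completed trough, and incomplete troughs. Replacement suggests failed shedding, a surge after the last molt suggests bursting, and an incomplete trough may be an aberrant molt.

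2. Mutant stages can stretch, so index molts by their order in each animal.

3. The defect may be absent on agar, so halt a run after the surge and retrieve the recorded animals by well, including mutants with normal traces if there are any.

4. The two causes damage different organs, so inspect both by differential interference contrast. Cuticle tethered through the mouth plug, sometimes with the pharynx partly pulled out, establishes failed shedding. Tissue expelled through the vulva establishes bursting. Late embryos inside argue against immediate death, although starvation alone could explain their retention.

5. Apply the equation, reporting both counts and the culture conditions. Three troughs and one confirmed failure give a four-molt program with a defective last molt.

6. True bursting cuts observation short, making the count a lower bound. Prevent vulva formation with cdk-1 RNAi, using empty vector as the control, to test for later molts.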